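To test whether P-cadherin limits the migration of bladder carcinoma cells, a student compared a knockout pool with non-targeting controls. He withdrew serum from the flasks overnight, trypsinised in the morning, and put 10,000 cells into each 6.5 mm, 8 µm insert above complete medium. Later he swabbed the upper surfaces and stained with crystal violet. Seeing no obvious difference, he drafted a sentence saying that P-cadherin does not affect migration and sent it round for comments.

The sentence is premature, because the controls probably had few P-cadherin junctions during the assay. Any contacts made in the flask were broken by trypsin, and the gradient began before new ones could form. At about 30,000 cells/cm², many cells also had no neighbour to bind. Under either condition, normal cells can be as free to move as cells lacking the protein.

The repeat should let a connected layer form on the membrane during starvation. After detaching the cells, he should rinse away serum and take them up in medium lacking serum, insulin and IGF1, as the latter two can inhibit junction formation. Each insert should receive about 40,000 cells, which is 120,000 per cm² multiplied by 0.33 cm², in 100–200 µL. It should then rest for 12 hours over 600 µL of the same medium.

To begin migration, he should simply move the insert to a well holding 10% serum, leaving its contents alone. One extra insert, fixed at that moment, will reveal how many cells crossed overnight. The rest should be fixed after around 6 hours, or 10–24 hours for slow movers, and each knockout count divided by the control count from the same day.

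The need for settling and crowding is established only for NECTIN1 in one melanoma background, so a small pilot should come first. He should vary cell number and resting time, up to 24 hours, and pick a combination that leaves controls alive with P-cadherin outlining their contacts. He can then test the explanation by running both genotypes dense and sparse, settled and unsettled, with identical total time out of serum. Restraint by contact predicts that the sparse and unsettled controls will rise towards the knockout.

If the genotypes still match when the controls have demonstrably formed junctions, he can report a negative result for these conditions.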